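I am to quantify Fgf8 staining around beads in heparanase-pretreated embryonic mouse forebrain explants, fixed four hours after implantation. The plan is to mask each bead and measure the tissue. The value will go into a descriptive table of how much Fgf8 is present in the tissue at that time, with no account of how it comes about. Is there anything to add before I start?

A bead holds a limited amount of protein, and in heparanase-treated forebrain its Fgf8 signal is down by about half at four hours. That would matter if I were blaming a faint gradient on the tissue, for which I would need times when treated and control beads matched.

This table only records what is there, though. Tissue signal answers that directly, whatever has become of the bead. I'll stain the sections together, image at one unsaturated exposure, mask the beads and enter the background-subtracted tissue values as planned.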